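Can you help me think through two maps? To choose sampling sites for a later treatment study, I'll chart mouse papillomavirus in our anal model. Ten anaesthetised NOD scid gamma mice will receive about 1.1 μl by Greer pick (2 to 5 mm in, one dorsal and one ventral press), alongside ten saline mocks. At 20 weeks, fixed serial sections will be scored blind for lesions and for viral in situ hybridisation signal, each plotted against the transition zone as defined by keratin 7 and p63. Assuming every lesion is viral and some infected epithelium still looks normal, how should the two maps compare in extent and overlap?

Let's draw the anal canal as a line, mark the transition zone using keratin 7 and p63, and put lesions above the line and viral signal below it. If every lesion is viral, each upper mark should have a partner underneath. If some infected epithelium looks normal, some lower marks will stand alone. Now we ask whether the methods could disturb that relationship.

The pick wounds small dorsal and ventral patches at a somewhat variable depth, so where infection occurs may partly reflect where we pressed. That could matter considerably if we were ranking tissues by intrinsic susceptibility. Here, though, both maps come from the same wounds in the same animals, so placement moves them together. It also remains representative of a treatment study that uses the same inoculation.

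What doesn't automatically cancel is detection, since one map relies on morphology and the other on viral nucleic acid in a neighbouring section. A tiny lesion could run out between sections, or contain too little target to stain. To reverse the pattern, such misses would have to outweigh all the normal-looking infected tissue. That is unlikely when adjacent sections are only micrometres apart and these severely immunodeficient mice sustain abundant virus. Conversely, leftover inoculum and acute wound repair should be long gone by 20 weeks, and the mocks show us background staining and any lasting changes from the procedure.

We should therefore expect the hybridisation map to be the larger, with the lesion map nested essentially inside it. The additional signal will lie in normal-looking epithelium, at lesion margins or in separate patches, and the mocks should show neither viral signal nor viral lesions. How wide that margin is, and whether either map centres on the transition zone, are things the mapping will tell us. For the treatment study, we should sample both lesions and the consistently virus-positive, normal-looking regions, because lesions alone will understate infection.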